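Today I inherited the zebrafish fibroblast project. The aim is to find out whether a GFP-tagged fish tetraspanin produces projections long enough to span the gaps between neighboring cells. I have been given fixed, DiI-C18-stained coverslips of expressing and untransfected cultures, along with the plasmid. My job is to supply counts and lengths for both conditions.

I need the true endpoints, and DiI may stop short in thin induced tubules, penalizing precisely the expressing cells. That evidence comes from one protein, so I will compare DiI with GFP along mine. For the measurements, I will trace GFP and make a matching GFP-tagged surface membrane control that does not tubulate. My fallback is red fusions with NBD-C6-sphingomyelin, which gets closer to the tips. No label restores protrusions lost during fixation, though. I will compare live and fixed tag images in both conditions and stay with live cells if number or length falls.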